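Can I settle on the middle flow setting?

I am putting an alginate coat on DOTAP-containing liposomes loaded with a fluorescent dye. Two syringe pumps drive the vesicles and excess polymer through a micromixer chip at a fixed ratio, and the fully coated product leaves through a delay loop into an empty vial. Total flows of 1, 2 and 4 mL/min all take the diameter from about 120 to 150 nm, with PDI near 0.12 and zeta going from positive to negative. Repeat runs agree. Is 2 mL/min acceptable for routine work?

Yes, use 2 mL/min. It sits inside a range that already gives you a small, uniform product, with room for pump variation on either side.

There is a situation in which I would distrust a flat response to flow. When cationic liposomes are trickled into a pot of anionic polymer, the earliest ones turn negative while positive ones are still entering. Attraction between them is the likely reason that several gradual feeds can clump to the same degree. The check in that case is to inject the entire dose within seconds under strong stirring.

In your chip, each portion of liposomes meets its own fresh polymer and moves downstream. Coating is complete before the vial, so bare vesicles never enter a pool of coated ones. The time needed to empty the syringe therefore does not create that opportunity for sticking, and you have no reason to add a bolus experiment.

Write down the flow ratio, concentrations and loop length, and discard the start-up fraction as usual. Continue checking each run's size, PDI and zeta against the starting vesicles.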